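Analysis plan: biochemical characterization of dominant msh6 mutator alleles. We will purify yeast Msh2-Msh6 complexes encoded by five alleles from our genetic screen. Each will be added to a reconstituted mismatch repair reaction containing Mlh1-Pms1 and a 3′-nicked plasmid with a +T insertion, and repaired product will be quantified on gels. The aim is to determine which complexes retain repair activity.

Each mutant will run beside wild type at 100 and 140 mM total KCl, counting salt from protein stocks, with background reactions lacking Mlh1-Pms1. At both concentrations we will measure repair and, by denaturing gel and Southern blot, nicking. One buffer could mislead: Msh2-Msh6-S1036P, the only known example, repairs normally at 100 mM but loses repair and endonuclease activation at 140 mM, where wild type works. Mutant-only losses at 140 mM will be reported as salt-sensitive defects. Mutants matching wild type throughout will be called proficient under these conditions only.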